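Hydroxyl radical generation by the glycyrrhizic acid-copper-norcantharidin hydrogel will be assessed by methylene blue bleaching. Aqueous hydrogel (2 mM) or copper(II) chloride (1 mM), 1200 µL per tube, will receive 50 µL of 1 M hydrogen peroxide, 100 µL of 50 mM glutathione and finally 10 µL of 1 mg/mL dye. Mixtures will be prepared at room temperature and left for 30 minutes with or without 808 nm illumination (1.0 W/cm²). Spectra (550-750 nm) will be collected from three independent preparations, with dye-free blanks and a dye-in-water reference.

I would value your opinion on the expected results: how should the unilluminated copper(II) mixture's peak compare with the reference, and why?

The dye-in-water reference lacks both peroxide and copper, so could either lower the peak without any radicals? Neither is likely to contribute much. Peroxide is about 37 mM after mixing, but without a catalyst it bleaches methylene blue very little in 30 minutes at room temperature. Copper(II) is too weak an oxidant to attack the dye, and because both are cations, binding should be negligible.

Together with glutathione, however, they provide a much faster route. Glutathione (about 3.7 mM) reduces copper(II) (about 0.9 mM) to copper(I), which reacts with peroxide to generate hydroxyl radicals. Glutathione also scavenges some of these, but the tenfold excess of peroxide progressively consumes it, and there is only about 23 µM dye to bleach.

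The unilluminated copper(II) mixture should therefore show a clearly lower peak near 664 nm than the reference, assuming equal dye concentrations. The exact loss will need measuring, but it reflects Fenton-like oxidation of the chromophore, which requires no 808 nm light.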